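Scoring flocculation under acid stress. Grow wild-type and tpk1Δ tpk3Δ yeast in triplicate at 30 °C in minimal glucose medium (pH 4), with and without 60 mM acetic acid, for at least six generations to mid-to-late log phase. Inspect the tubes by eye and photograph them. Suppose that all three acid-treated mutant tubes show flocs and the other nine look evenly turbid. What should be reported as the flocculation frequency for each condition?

An evenly turbid tube is not necessarily a suspension of single cells. Clusters of a few cells, or even a few dozen, are too small to pick out by eye, so the untreated mutant could contain some and still be scored as negative. Would that alter the result? It would if the aim were to measure cluster size or to claim that the mutant has no adhesion at all without acetic acid. Here, however, the trait being scored is the formation of visible flocs, which inspection by eye detects directly. All twelve cultures are judged by the same criterion at a comparable growth stage, and the replicates agree completely. Even if small clusters were present in the untreated mutant, it would remain true that they became flocs only when acetic acid was added. The scores therefore stand.

Report the frequency as the number of flocculating cultures out of the number grown:

Wild type without acetic acid: 0 of 3 (0%).

Wild type with 60 mM acetic acid: 0 of 3 (0%).

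tpk1Δ tpk3Δ without acetic acid: 0 of 3 (0%).

tpk1Δ tpk3Δ with 60 mM acetic acid: 3 of 3 (100%).

Give the counts alongside the percentages, state that scoring was visual, and include the photographs. Under these growth conditions, visible flocculation occurred only when the double deletion was combined with acetic acid treatment.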